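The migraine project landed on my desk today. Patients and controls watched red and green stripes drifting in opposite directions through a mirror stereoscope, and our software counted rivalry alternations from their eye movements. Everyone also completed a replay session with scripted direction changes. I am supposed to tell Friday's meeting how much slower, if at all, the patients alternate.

Nystagmus counts tend to overstate slow switching and understate fast switching, even when correlating near 0.9 with reference counts. My raw gap is therefore probably too small. Constant false alarms plus proportional misses would suffice, so I shouldn't assume brief percepts are being lost.

I'll fit measured rate = h × scripted rate + f on replay. If patients and controls share coefficients, I'll divide the gap by h. Otherwise, I'll correct each group as (measured − f)/h. Support for this model is thin, so I'll reserve some replay trials to test it.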